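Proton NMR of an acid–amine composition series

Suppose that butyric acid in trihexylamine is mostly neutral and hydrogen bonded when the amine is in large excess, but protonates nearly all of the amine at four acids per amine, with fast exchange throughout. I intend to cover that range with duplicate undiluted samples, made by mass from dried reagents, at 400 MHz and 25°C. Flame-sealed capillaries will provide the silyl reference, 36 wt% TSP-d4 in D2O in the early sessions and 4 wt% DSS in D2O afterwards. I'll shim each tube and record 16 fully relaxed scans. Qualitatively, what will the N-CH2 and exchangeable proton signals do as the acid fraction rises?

Let's size the chemistry first. Neat trihexylamine is about 3 M, and at four acids per amine we have roughly 1.4 M amine and 5.7 M acid. Protonation should move N-CH2 from about 2.3–2.4 ppm to around 3.0 ppm, a change of roughly 0.6–0.7 ppm. Fast exchange gives us one population-weighted signal, which levels off as free amine runs out.

Could changing the reference imitate that? TSP and DSS differ by only hundredths of a ppm, and the concentrated TSP solution might add roughly a tenth through medium and magnetic susceptibility effects. The sealed capillary keeps both away from the acid. The sample's own susceptibility also changes with composition, perhaps contributing another 0.1–0.2 ppm. Neither is large enough to erase the trend. Both move all sample peaks together, so we can check against the hexyl methyl signal, or run one sample with both capillaries.

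For the exchangeable signal, we have to count protons. In excess amine, they are mostly in O–H···N bonds and already strongly deshielded. At 4:1, only one in four sits on nitrogen, perhaps at 9–11 ppm, while three remain in acid–carboxylate or acid–acid bonds, roughly 12–15 ppm. This average therefore reports hydrogen bonding as well as protonation. Residual water could pull it upfield, but with dried reagents, perhaps 10 mM water against hundreds of millimolar acid or more, that matters only at the most dilute end.

So we expect N-CH2 to move steadily downfield, away from the acid's α-CH2 near 2.2–2.3 ppm, and approach a plateau near 4:1. The exchangeable protons give one possibly broad signal, far downfield at roughly 11–15 ppm, whose relative area grows with acid fraction. It need not move monotonically, and will probably pass through a downfield maximum before easing toward 12 ppm as acid accumulates. The reference switch leaves this qualitative picture intact.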